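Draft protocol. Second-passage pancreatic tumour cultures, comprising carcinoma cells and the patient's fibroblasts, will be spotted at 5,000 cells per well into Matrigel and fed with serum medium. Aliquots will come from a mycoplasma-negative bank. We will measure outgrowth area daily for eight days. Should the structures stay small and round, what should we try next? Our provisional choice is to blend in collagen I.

Comments. Poor growth usually raises the question of mycoplasma, but your bank has been cleared.

I am more concerned that the fallback changes the scaffold around a crowd of contractile cells. Fibres supplied as tracks for migration can also be hauled inward, deforming the support on which the measurement depends.

Your fibroblasts could do this with collagen. In comparable head and neck cultures the gel collapses at around day five, probably through integrin-mediated pulling. Here, that would understate outgrowth or cost you the final readings. For pancreas this is a suspicion, and the alternative below also needs testing.

1. Leave collagen out. Set 30 µL of pure 4 mg/mL Matrigel per well for two hours, add 10 µL more, and inject the cells centrally in 5 µL before it sets.
2. Collect medium from fibroblasts at 80–90% confluence, centrifuge it and filter at 0.22 µm.
3. Encourage invasion by mixing this 1:1 with complete Endothelial Cell Growth Medium 2.
4. Pilot each isolate for eight days beside a few collagen wells, and adopt the collagen-free condition if it gives invasion without retraction.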